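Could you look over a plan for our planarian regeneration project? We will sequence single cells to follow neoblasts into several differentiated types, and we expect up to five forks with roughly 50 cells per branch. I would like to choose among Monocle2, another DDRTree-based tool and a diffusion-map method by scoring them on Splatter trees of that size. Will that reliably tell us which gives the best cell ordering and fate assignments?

The most useful change is to add a second simulator. At largely default count settings, Splatter trees often embed with tips and forks close to earlier segments. Monocle2 orders cells less accurately as these short-circuits grow in number, while diffusion maps cope. On thinly sampled PROSSTT trees, DDRTree tools pull ahead in ordering on more complex trees, short of the very largest. Diffusion maps give the best branch assignments in both cases. It is not established that the overlap extends to planarian-fitted settings or real tissue, so check for it in your trees.

First, generate one to five bifurcations in both Splatter and PROSSTT, at 50 cells per branch, and run all three tools throughout.

Second, let the embedding grow with the tree. Using N + 1 dimensions for N branches is a reasonable start, though it is not a proven optimum and spare dimensions may add noise.

Third, give ordering and branch scores for every bifurcation count. Show the five-fork Splatter trees separately, without assuming that the smaller ones are unaffected.

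Fourth, find the overlap before you throw anything out. For several simple and complex trees, divide the noise-free gaps between non-adjacent branches by branch length, and compare with matched trees designed to diverge. If yours are much smaller, regenerate them or report them apart. If they are similar, keep them and count nearest-neighbour links between non-adjacent branches in normalized counts and each embedding. Excess links implicate noise or embedding.

Is this certain to work? No. Two simulators expose a fragile ranking but cannot explain it or guarantee success in worms. The gap check locates overlap without showing that it caused errors, and weak divergence remains a likely, partly tested explanation.

Go with a tool that keeps its advantage on both simulators. If a tool wins only on short-circuited trees, count that when the noise-free branches are well separated, and otherwise describe the win as limited to those simulations.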